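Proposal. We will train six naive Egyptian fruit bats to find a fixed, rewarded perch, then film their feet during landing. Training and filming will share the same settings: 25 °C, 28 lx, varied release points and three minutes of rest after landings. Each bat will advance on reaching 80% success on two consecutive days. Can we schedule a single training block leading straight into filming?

Review. Fatigue is the usual objection to an unbroken schedule, but the rests after landings allow for it. I looked harder at the use of test conditions from the outset, because a setting in which an experienced animal copes can give a novice too little to learn from. In this species, naive bats may fail to learn a perch in near darkness, probably because they need to see the layout before they can remember it. A study filmed below 1 lx should therefore book lit training followed by dim retraining.

That difficulty requires a dim room, however, and yours is at 28 lx, a level at which these bats do learn the task. Since filming uses the same level, there is no transition to budget for either. Book the single block, and film each bat once it qualifies.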